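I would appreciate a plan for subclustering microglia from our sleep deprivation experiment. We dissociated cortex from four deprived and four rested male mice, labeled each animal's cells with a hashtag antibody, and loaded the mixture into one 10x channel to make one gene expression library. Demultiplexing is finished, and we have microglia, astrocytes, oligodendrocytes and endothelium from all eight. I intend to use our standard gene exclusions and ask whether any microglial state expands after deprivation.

All eight animals share one gene expression library, which makes your standard approach appropriate. When each condition has its own library, genes such as Cmss1 and Cdk8 can rise across one preparation and imitate a treatment effect. In that design, I would exclude them alongside Gm42418 and Malat1 and look for other genes shifting identically in unrelated cell types. Your groups shared capture, amplification and sequencing, so there is no difference between libraries to screen for.

Go ahead and remove hashtag doublets and unassigned cells, then subset the microglia. Find variable genes, drop your usual mitochondrial, ribosomal and dissociation genes from that set, and run scaling, PCA and clustering. Check that each cluster has coherent markers and draws cells from several mice, since the animals were still dissociated individually.

To test expansion, calculate each mouse's fraction of microglia in each state and compare the four deprived values with the four rested values. For expression changes, sum counts by mouse and run a pseudobulk analysis, again treating the animal as the replicate.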